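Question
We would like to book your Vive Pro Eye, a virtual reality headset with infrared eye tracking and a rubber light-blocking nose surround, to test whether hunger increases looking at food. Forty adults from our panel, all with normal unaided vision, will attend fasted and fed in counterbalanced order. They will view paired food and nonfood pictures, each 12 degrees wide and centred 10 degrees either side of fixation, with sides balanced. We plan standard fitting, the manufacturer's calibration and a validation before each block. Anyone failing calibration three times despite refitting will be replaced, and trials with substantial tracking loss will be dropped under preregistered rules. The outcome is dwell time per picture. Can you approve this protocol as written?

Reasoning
The comparison depends on the headset recording gaze equally well in fasted and fed sessions. If it did not, a difference in measurement could pass for a difference in attention, so the question is whether any plausible error is large enough and favours food.

Pupil size offers the most credible route. Hunger could increase arousal to food pictures, and video eye trackers are known to misread changes in pupil size as small gaze shifts, typically a degree or two at most. Here, however, each picture extends from 4 to 16 degrees off centre, leaving an 8 degree gap. Such an error could clip a few fixations at an edge, but could hardly transfer them to the other picture. Balanced sides also prevent a consistent directional offset from favouring food, and both pictures lie in the central region where this kind of headset tracks best.

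Drowsiness after eating could lower the eyelids and lose samples, shortening recorded dwell in fed sessions. That loss should affect both pictures in a pair, whereas the hypothesis predicts a gain for food relative to its partner. The worst trials will also be removed under preregistered rules, leaving little room for a false preference.

The nose surround could sit badly on some faces, encouraging slippage or trapping enough moisture to fog the lenses. Yet each person brings the same face to both sessions, and validation before every block would expose a deteriorating fit. Replacing people who cannot be calibrated might slightly narrow the sample, but would not bias the comparison within participants. Any rubber smell or nasal pressure is likewise present on both visits, and the task involves no food odours for the surround to obstruct. Familiarity with the pictures on the second visit is handled by counterbalancing.

None of these mechanisms looks capable of creating or concealing a meaningful effect with targets this large and well separated. Confidence is high that the equipment and procedure will measure the intended difference in dwell time. The protocol is approved as written.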